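About two weeks after adrenal tumour cells are plated in a dome of gel, small organoids appear outside it, founded by cells that have wandered out. Anyone who photographs or harvests just the dome underestimates the yield, so the whole well must be scanned.

When bacterial surfactants are shaken from water into solvent, nearly all can leave the water while much less reaches the solvent. The rest is probably caught in a layer between them. In both cases, some of the target ends up outside the compartment that is sampled.

**Exercise.**

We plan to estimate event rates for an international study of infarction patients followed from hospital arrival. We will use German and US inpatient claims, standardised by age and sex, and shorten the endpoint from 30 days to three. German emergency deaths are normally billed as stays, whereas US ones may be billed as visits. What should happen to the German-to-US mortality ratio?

**Solution.** The study concerns all arrivals, but the claims sample one compartment. The US inpatient file is the dome or the solvent, and deaths before admission lie beyond it. They are roughly a tenth of US hospital deaths from infarction. Shortening follow-up removes later deaths while leaving this omission intact, so the ratio will probably be inflated further. We would expect too few US events and might infer poorer early care in Germany.

Whether an early death counts as an inpatient death depends on billing. Obtain US emergency records, select deaths without admission with infarction listed first, and add them to both the three-day deaths and the total cases before standardising. Do not add those discharged alive or transferred. Excluding all same-day stays in both countries is the alternative for comparing systems, but it understates absolute mortality. For event rates counted from arrival, use the added emergency deaths.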